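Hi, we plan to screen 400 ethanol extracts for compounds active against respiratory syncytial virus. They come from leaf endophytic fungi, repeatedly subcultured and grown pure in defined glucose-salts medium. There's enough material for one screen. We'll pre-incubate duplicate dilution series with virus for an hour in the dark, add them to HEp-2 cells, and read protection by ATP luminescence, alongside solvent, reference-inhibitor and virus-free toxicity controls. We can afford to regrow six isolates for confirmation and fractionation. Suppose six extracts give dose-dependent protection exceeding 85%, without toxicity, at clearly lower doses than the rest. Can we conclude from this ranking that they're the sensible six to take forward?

We have one screen and six places, so let's ask what could lift an uninteresting extract clearly above nearly 400 others. Noise can swap close neighbours, but a stray well will hardly produce duplicate dose responses reaching 85% protection. Ethanol is covered by the solvent controls. A modest boost in cellular ATP would show in the virus-free wells and could not replace most of the signal from a dying monolayer, while luciferase inhibition would generally hide protection.

Because RSV is enveloped, we should consider chlorophyll breakdown products, which can damage envelopes at very low concentrations under light. But fungi make no chlorophyll, and even a hundredfold dilution per subculture leaves only a millionth of any leaf material after three transfers. Glucose and salts supply no plant pigments or tannins, and the dark pre-incubation also limits the contribution of fungal photosensitizers.

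Ordinary fungal fatty acids are a more plausible nuisance, since an hour with virus is enough to disrupt envelopes. As a rough estimate, they need several to tens of micrograms per millilitre, and more with serum present. If they made up a tenth of an extract, we would see activity at tens to hundreds of micrograms of extract per millilitre. That could produce a background of weak hits. However, these lipids are widespread among fungi, so we would expect a continuum of activity, often approaching toxic doses. They are a poorer explanation for six nontoxic extracts standing clearly apart. An unusually potent virucidal metabolite remains possible, but that would still be a compound active against RSV.

Finally, crude potency reflects both abundance and intrinsic activity, so we may miss an excellent compound present in traces. With only six regrowths, though, strong activity in the starting material is what we need to follow it through fractionation, where identity and mechanism can be settled.

The risk that an artefact dominates this ranking looks low, and we should take these six forward as planned.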